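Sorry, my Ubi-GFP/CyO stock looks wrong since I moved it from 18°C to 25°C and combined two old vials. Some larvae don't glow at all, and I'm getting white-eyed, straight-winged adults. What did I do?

Most likely one of the old vials was contaminated or mislabelled, or a stray fly got in. Assuming your insertion carries mini-white, a white-eyed, straight-winged fly has neither Ubi-GFP nor CyO, which a clean stock shouldn't produce. The warmth isn't to blame, and Curly is actually easier to score at 25°C.

If you have an unmixed backup, check it for GFP and expand that. Otherwise, you can rebuild in about a month:

1. Pick five or so Curly males with coloured eyes and confirm that they glow.
2. Cross each separately to virgins from a clean balancer stock, such as w; Sco/CyO.
3. Collect glowing, Curly, non-Sco males and virgins, and intercross them within each line.
4. Keep a line in which all the older larvae glow and no white-eyed adults appear for two generations. Straight-winged flies that glow are fine, as they're just GFP homozygotes.

If nothing glows, or the other vial might have held a different GFP line, get a fresh copy from a neighbour or stock centre. Recheck any crosses you've set from the mixed vial, too.

It's a common mishap, and keeping two separately flipped copies, without ever pooling them, makes it easy to recover from.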